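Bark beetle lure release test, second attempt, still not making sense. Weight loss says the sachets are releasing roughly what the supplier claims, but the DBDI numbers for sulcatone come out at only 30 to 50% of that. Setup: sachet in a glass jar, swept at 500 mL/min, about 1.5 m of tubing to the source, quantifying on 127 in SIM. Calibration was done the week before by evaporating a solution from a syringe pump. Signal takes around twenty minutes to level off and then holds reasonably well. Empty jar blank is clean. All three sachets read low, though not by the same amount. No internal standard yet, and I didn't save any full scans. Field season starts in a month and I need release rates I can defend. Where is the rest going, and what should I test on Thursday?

My best bet is that the sulcatone is arriving and 127 is under-reporting it. A sachet releasing 10 mg a day gives nearly 3 ppm in your flow, enough to push a DBDI beyond its linear range. Sulcatone also readily loses water to give 109, and can form a dimer at 253 and oxidation products. Those proportions depend on concentration, humidity and solvent, so last week's calibration may not apply. That matters especially if you sweep dry cylinder gas into a closed inlet. With almost no water, energetic proton transfer, probably from N₂H⁺, can shatter small ketones. Sulcatone may do likewise, while your calibration solvent could have protected the standard.

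Next come leaks or unaccounted dilution, especially if the calibration bypassed the jar. Third, the sachets may really release less in the jar if you measured weight loss somewhere warmer or draughtier. Reversible sticking to the tubing explains the twenty minute rise, but shouldn't cost much at the plateau unless you have silicone or PVC, which you should replace with short, warmed PFA.

On Thursday, measure the flow into and out of the jar, check the source's draw, and record full scans to m/z 300, from 10 if possible. If the blank shows 29, 30 and 32 rather than water clusters at 37 and 55, bubble the gas through water, wait ten minutes and see whether 127 gains on its fragments. If so, keep that humidity for everything. Let a sachet level off, then dilute its outflow fivefold and tenfold with the same gas. If the signal falls less than proportionally, you have saturation and should work diluted. Next, calibrate at five levels bracketing the sachets, using the same gas and as little solvent as possible. Infuse one level first at the source and then into the empty jar, at equal total flow. A shortfall through the jar shows transport loss. A steady feed of 2-octanone, at 129, will track sensitivity.

Weigh those same sachets before and after at least 24 hours in the swept jar, logging the temperature. Let new ones settle for a day or two first, as they often give an initial burst, and check that sulcatone is the only volatile ingredient.

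If the gap remains, trap the outflow on Porapak Q with a backup tube and quantify by GC. For the field season, I'd report weight loss from five or more sachets at field temperatures, backed by that trapping, which is defensible even without the DBDI.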